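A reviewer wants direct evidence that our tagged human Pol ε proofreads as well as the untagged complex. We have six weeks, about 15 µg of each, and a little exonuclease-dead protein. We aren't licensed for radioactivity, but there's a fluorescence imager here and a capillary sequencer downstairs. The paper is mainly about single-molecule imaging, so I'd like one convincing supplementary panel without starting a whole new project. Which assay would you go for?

I'd run a mismatch excision time course with a fluorescent primer on a denaturing gel. It directly compares removal of a wrong base and needs little protein. Your 15 µg is roughly 40 pmol of complex, enough for dozens of time courses.

1. Order two purified, 5′ Cy5- or FAM-labelled primers of about 25 nucleotides, one matched and one with a terminal mismatch. Anneal each to a slight excess of the same 45 to 50 nucleotide template.
2. Compare the catalytic subunits on a stained gel, then check polymerase activity on the matched substrate, so that differences in active protein don't masquerade as a tag effect.
3. Start with 25 nM DNA and 5 nM enzyme in 40 µl of your usual buffer, without dNTPs, at 30 or 37°C. Initiate with 8 mM magnesium.
4. Quench 5 µl samples in formamide and EDTA at 0, 0.25, 0.5, 1, 2, 5 and 10 minutes. Pilot this first, reducing enzyme if most primer disappears by the first point.
5. Heat and resolve on a 15 to 20% urea gel. Run the exonuclease-dead protein at the longest time only, which conserves it while checking for contaminating nuclease.

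For the panel, show one gel and the fraction of primer excised over time from three independent experiments. Report the tagged-to-untagged ratio of initial rates with its confidence interval, since a nonsignificant difference doesn't establish equivalence.

If the reviewer specifically wants proofreading during synthesis, add all four dNTPs and digest the products with a restriction enzyme whose site is restored only by correcting the mismatch. Design that site into your oligos now, so this costs just a few extra lanes.

The capillary sequencer is better if your gels can't resolve single nucleotides, but check dye compatibility before ordering. I'd only take on a lacZ fidelity assay if they explicitly demand error rates, as it could consume all six weeks.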